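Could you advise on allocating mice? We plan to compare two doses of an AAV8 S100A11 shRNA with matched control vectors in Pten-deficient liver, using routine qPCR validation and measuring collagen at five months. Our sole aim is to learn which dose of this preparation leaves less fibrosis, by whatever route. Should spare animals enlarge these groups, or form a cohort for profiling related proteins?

Long silencing checked only by RNA can conceal the loss of another protein. That causes trouble when an outcome is credited to one gene. S100A11 knockdown can lower liver S100A10 protein, which may account for some of the reduction in fibrosis. Reports differ among labs, so anyone making a claim about S100A11 itself should check by blotting treated livers.

You, however, are ranking doses by their total effect. Any collagen reduction that comes through S100A10 is a real part of that effect, and identifying it would not alter the ranking. Enlarge the existing groups, compare collagen as planned, and report which dose of the preparation performs better.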